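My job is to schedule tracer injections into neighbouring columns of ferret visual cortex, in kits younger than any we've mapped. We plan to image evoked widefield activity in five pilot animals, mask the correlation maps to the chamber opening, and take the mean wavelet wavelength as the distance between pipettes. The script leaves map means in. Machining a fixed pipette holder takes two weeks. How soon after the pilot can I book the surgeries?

Everything downstream rests on one fitted length, taken at an age when there may be no regular pattern to have a length. Software told to find the closest match will find it in anything, even an empty frame. Agreement between samples is little comfort when they all share that frame.

Our frame is the chamber opening. If the stimulus drives the whole field together, the rim of the mask will probably steer the wavelets to a long wavelength that still looks biological. I'd have that distance machined into the holder, and we'd spend animals tracing connections between "neighbouring columns" that were really two arbitrary spots.

So the calendar needs a decision point before the workshop order, because five consistent wavelet estimates could come from five maps without columns. For each pilot animal I'll replace everything inside its mask with one correlation value and rerun the script untouched. I'll test the real wavelengths against these in pairs, examine the confidence interval of the difference, and check the maps for recurring patches. A match wouldn't prove that columns are absent, but it would leave me no distance worth building. If the patches are there and the estimates separate, I'll order the holder and book surgery for two weeks later.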